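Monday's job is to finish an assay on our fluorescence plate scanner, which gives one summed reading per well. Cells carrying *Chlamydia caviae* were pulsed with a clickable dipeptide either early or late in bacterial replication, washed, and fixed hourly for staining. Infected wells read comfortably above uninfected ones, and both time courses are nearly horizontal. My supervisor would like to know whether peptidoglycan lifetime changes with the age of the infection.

It is tempting to answer that both walls are long-lived, but these readings show only net retention. The scanner sees incorporation minus loss, and washing may have left a pool of probe that keeps incorporation going. Two very different turnover rates could each settle at a plateau. Dividing by bacterial number would only produce a curve that looks like growth dilution.

What I need is to shut off the input. I'll test 125 µM MP265 alongside the probe at both infection ages and require readings near background. That dose comes from *C. trachomatis*, so I can't take it on trust here. Penicillin would still permit labeling, and D-cycloserine would increase it.

After the pulse and wash, each age gets inhibitor wells, vehicle wells and wells with excess D-Ala-D-Ala. I don't expect much from the competitor, because retained probe can keep entering the wall in its presence. Hourly sampling could miss the entire decay, so I'll fix at 0, 5, 15, 30, 45 and 60 minutes before going hourly.

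I also want release wells. They get one hour of inhibitor, a washout, and 30 or 60 minutes in probe-free medium. A fall followed by a rebound would tell me that active bacteria are drawing on leftover label, especially if D-cycloserine enlarges the rebound. It wouldn't tell me whether that label was stored or recycled.

For analysis, I'll subtract matched uninfected wells and fit the blocked totals to L(t) = A·exp(−kt) + C, letting amplitude A and floor C vary. Then I can compare ln(2)/k between ages.

Detached cells would look like turnover on this instrument, so I need a bacterial counterstain and a viability assay. I'll repeat with 75 µM A22, watching its greater toxicity. My report will say "half-life during synthesis arrest," because either drug could affect degradation. If the blocked curves stay horizontal too, our original assay was fine.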